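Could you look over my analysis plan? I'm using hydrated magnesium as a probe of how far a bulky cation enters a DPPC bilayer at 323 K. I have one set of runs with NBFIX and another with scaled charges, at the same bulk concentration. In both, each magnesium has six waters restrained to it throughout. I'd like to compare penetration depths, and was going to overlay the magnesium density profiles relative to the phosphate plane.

Go ahead with the overlay. It would fall short if you were comparing binding for ions that can trade water for lipid oxygens, as calcium does. Coordinated and hydrated ions can then occupy the same depth, and you need contact counts to distinguish them.

Your six restrained waters fill magnesium's first shell, so neither model allows direct lipid coordination. Histogram the ion positions relative to each leaflet's phosphate plane, average the leaflets, and compare peak positions and inward tails with block errors. Mention the restraints when you report the depths.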